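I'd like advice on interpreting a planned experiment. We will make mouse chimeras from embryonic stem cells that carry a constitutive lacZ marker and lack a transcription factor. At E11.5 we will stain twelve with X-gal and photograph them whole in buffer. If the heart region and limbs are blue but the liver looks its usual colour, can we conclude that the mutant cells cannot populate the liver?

You would be comparing one dye across tissues with very different backgrounds. Colour that stands out in pale tissue may be invisible in dark tissue, and where two structures touch, the eye tends to award it to the more conspicuous one. Uneven visibility can then pass for uneven distribution.

With lacZ enhancer reporters at this age, whole-mount scoring can miss liver staining in embryos that raise no doubts, probably because the blood-rich liver has its own colour and is tucked beneath the heart. Your chimeras have the same dye and anatomy, so I suspect that scattered donor cells could escape notice too. You might report a requirement for the gene that does not exist.

Write "not detected in whole mount" until you have sectioned, starting with the blue-hearted embryos. Ask for paraffin embedding without xylene, which can dissolve the X-gal product, and take 5 µm sections spanning heart and liver. Examine them without counterstain, checking erythroblasts as well as hepatocytes. Include chimeras made with marked wild-type cells. True exclusion should leave those control livers blue and the mutant chimeras' livers blank, with their heart stain preserved.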